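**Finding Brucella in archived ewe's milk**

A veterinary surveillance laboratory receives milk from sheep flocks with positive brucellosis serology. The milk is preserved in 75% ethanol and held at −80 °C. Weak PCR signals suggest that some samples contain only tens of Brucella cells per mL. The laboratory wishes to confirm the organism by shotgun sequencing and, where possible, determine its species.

The preferred starting point is host depletion, since total extracts typically yield over 95% host reads. Although ethanol might be expected to expose bacterial DNA to the depletion nuclease, Brucella can remain detectable at these concentrations.

Pellet 4 mL of mixed, preserved milk at 16,000 × g, drain thoroughly and resuspend in 200 µL of PBS. Perform HostZERO depletion, then bead beat in a precooled mill for 3 minutes at 50 Hz and purify the DNA. Below 2 ng/µL, use a fixed 50 µL for TruSeq Nano libraries. Classify reads with Kraken2 and verify hits with BLAST. With roughly 1,000 target reads, the species can be assigned by mapping to candidate genomes and selecting the one with the fewest SNPs per covered base.

Ethanol tolerance has narrow support, and partial losses are possible. Before processing an archive, therefore, compare split samples with and without depletion, alongside unspiked milk and milk spiked before preservation. Adopt depletion if the target's read share rises clearly above background. Include blanks for every kit, as apparent enrichment of Pseudomonadaceae or Rhizobiaceae may originate in the reagents.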